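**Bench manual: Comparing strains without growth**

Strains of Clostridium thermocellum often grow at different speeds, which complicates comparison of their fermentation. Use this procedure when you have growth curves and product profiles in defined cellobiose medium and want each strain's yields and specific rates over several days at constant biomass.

1. Leave urea in. Withholding it halts growth, but fermentation also fails after about a day, stranding roughly half the cellobiose, possibly through loss of enzyme activation by ammonium.
2. Make sulfur the limiting nutrient by dropping sodium sulfate and cutting cysteine from 0.1 to 0.01 g/L. Use chlorides for bulk sulfate salts and add no sulfide. Remove oxygen thoroughly, as little reductant remains.
3. Inoculate anaerobically washed cells at OD600 0.6 to 0.7. They double about once on leftover sulfur, so each strain's plateau marks its time zero.
4. Check growth capacity in complete medium and glycogen background in sugar-free, low-sulfur medium.
5. Track cellobiose, glucose, acetate, ethanol and lactate, because sulfur limitation shifts products toward lactate.
6. Exclude unfermented sugar by calculating F = cellobiose consumed − glucose released/2, in mmol/L. Yield is product/F, and specific rate is F/(biomass concentration × hours).
7. Compare these sulfur-limited rates interval by interval, since activity fades, quickly so at 55 °C.
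8. Confirm that each strain keeps fermenting beyond 24 hours, because few have been tested.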